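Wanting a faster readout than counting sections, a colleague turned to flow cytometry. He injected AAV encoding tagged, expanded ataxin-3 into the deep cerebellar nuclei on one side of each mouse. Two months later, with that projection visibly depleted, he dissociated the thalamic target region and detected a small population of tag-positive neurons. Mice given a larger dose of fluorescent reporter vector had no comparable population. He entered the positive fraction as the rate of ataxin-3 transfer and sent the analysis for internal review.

The review found that this fraction cannot yet be called protein transfer. A cytometer registers the tag equally whether a neuron imported it or made it. With the projection dying, a leading explanation is that vector escaped from cerebellar terminals and transduced thalamic neurons. The reporter mice do nothing to make that less likely, because their terminals stayed whole. The reviewer set out the following work.

First, titrate the ataxin-3 vector to find one dose that kills source neurons and one that spares them. Express survival as 100 times the neuron count in the injected nuclei divided by the count opposite. Reserve some brains for a marker specific to the cerebellar terminals, as sprouting can keep general synaptic staining looking normal.

Second, and most important, add mice given reporter together with the damaging dose. Run them alongside both ataxin-3 doses and reporter alone, with one capsid, promoter and endpoint. Both reporter groups need the same particle total.

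Third, read both channels. Thalamic reporter seen only after degeneration means that spread is nonspecific and vector release should be suspected. Ataxin-3 alone, with degeneration confirmed and the reporter channel shown to be sensitive, strengthens the case for protein transfer.

Fourth, sort the positive neurons and test them for vector genomes, avoiding homogenates, which include cerebellar axons. Look for transgene RNA by in situ hybridization too. Finding protein without either supports transfer. Vector release has only indirect backing, and these assays help separate it from uptake of spilled protein.

Finally, measure pathway survival in any later drug experiment, since protecting axons could shrink the positive fraction without affecting propagation.

Until then, the record should say that thalamic neurons contained ataxin-3 after the projection degenerated, and that either protein or vector may have moved.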